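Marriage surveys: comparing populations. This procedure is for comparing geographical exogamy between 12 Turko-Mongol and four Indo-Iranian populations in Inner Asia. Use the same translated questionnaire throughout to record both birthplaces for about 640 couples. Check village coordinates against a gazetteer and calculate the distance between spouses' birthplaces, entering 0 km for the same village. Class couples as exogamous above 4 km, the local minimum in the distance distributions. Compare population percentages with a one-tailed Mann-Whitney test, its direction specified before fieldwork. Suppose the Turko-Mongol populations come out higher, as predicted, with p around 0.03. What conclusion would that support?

Distance between birthplaces works best as a measure of exogamy among people born in discrete, identifiable settlements. It relies on a birthplace being a point on a map and on local marriages being separable from marriages further afield. A history of mobile herding among Turko-Mongol peoples could strain the first requirement, since members of one community might be born far apart. Here, however, birthplaces are named villages checked against a gazetteer, and most living adults in the region were born after widespread settlement. Misplaced births would need to be common and concentrated in one group to create the difference, and nothing described suggests that.

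The second requirement raises the question of whether the result depends on choosing 4 km. For that to happen, enough couples would have to lie near the boundary to reorder the populations when it moved. With about 40 couples per population, each contributes roughly 2.5 percentage points. But 4 km is a local minimum in the distributions, precisely where a modest shift reclassifies the fewest couples. Same-village pairs remain at zero and distant pairs remain exogamous. The threshold follows the structure of the data and is unlikely to have produced the contrast.

The test appropriately treats populations as the units, twelve against four. Those numbers can readily yield a p value of 0.03, and the single tail is legitimate because its direction was fixed before fieldwork.

The result would therefore support the predicted conclusion, with moderate statistical evidence: the sampled Turko-Mongol populations tend to be more geographically exogamous than the Indo-Iranian ones, with a higher proportion of spouses born more than 4 km apart. That conclusion concerns where spouses come from, and how closely they are related is a separate measurement.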